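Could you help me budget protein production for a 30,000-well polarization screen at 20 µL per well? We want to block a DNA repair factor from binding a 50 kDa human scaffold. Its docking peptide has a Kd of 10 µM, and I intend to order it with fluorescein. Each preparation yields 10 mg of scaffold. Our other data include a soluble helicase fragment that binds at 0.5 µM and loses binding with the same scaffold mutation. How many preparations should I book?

Settle the tracer before booking, because it could change the answer twentyfold.

Keeping half the tracer bound takes a total protein concentration of Kd + L/2, where L is total tracer. Your wells hold 0.6 liters altogether. With the repair peptide labeled, 10 µM scaffold means 300 mg, or thirty preparations. That much protein also weakens apparent inhibition, and the labeled peptide may not dissolve.

The shared mutation suggests that the helicase fragment occupies the same site. Label that fragment as it stands. If it retains its affinity, 20 nM tracer needs 0.51 µM scaffold, or about 15 mg. Provisionally book three preparations to cover controls and dead volume.

Before committing, verify tracer solubility and measure its Kd in plates with your DMSO concentration. Then titrate unlabeled repair peptide to 200 µM. Proceed if polarization follows a sigmoid down toward the free-tracer level, and use that peptide as the positive control on every plate.

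Reserve protein for confirming hits against the repair factor. This screen may overlook compounds that block it while sparing the helicase.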